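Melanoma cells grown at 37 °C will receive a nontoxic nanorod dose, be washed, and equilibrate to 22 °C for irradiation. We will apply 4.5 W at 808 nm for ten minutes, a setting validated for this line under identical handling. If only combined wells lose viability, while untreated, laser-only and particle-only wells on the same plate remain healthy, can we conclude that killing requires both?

Cooling stress might draw an objection, but every group shares it. I also paused at seeing a bench power alongside cells kept at body temperature, since a warmer start leaves less allowance for heating. Irradiating at 37 °C can reduce particle-free tolerance three- to fivefold despite only 2 °C of bulk warming, probably because the cell layer runs hotter and crosses its damage threshold.

That requires the cells to be warm when the beam comes on. Yours start at 22 °C, exactly as in the validation, so their margin is unchanged and there is no reason to titrate again. Proceed at 4.5 W. The outcome you describe would show that, under these conditions, killing requires both nanorods and light.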